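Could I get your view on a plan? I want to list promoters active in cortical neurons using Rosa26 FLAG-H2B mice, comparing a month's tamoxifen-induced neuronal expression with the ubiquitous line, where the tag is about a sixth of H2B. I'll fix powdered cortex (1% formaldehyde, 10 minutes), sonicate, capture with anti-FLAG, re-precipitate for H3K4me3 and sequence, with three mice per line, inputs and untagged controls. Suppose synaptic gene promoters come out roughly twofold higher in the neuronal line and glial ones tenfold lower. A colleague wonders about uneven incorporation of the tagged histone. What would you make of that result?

I'd read that as real neuronal enrichment, and use it to list promoters active in neurons. Could uneven incorporation produce it? Neurons don't divide, so the tag enters by histone exchange, which favours active chromatin. But H2B exchanges readily at active promoters, and a month should be ample to label the very nucleosomes you select with H3K4me3. Any leftover bias would have to separate synaptic from glial promoters about twentyfold for reasons unrelated to cell type, which is implausible. The sizes fit, too. If neurons supply roughly half the cortical chromatin, their promoters can only gain about twofold, while glial ones can fall much further. I'd go ahead as planned.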